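Coarse powder from a magnetic freezer mill seems to call for more speed. Yet dried root can come out coarser at the top rate than at a middling one, possibly because the field reverses before the striker completes its stroke.

Likewise, yeast can be engineered with a receptor that sends a chosen protein for destruction. Abundant receptor can leave more protein than a moderate supply, possibly by binding target and disposal machinery separately. In both cases, overdriving resembles underdriving.

**Exercise**

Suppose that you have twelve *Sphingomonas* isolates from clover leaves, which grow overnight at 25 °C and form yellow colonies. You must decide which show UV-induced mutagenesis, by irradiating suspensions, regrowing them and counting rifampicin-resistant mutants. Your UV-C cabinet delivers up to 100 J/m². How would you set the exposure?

**Solution**

Exposure corresponds to mill speed or receptor supply, and countable mutants to the useful output. Too much could therefore make a mutable isolate look inert, probably because mutants die before being counted.

Pseudomonads with little or no response at 100 J/m² can show five- to sixtyfold induction at 5 J/m². A high-dose negative is thus poor evidence that they lack the error-prone polymerase Pol V. For *Sphingomonas* this is only a suspicion, which a dose series will test.

Split independent cultures across 0, 2, 5, 10, 20 and 100 J/m², at constant density and depth. Measure survival immediately, regrow in the dark, and divide each median mutant frequency by the unirradiated median. Go lower if the smallest dose responds best or kills heavily. Report "not detected" only when the series includes low doses with good survival.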